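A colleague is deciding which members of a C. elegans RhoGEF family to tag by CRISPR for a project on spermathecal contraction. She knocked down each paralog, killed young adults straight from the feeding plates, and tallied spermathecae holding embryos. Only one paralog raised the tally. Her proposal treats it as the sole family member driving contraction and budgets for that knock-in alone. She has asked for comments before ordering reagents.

Film ovulations in immobilized worms for the other paralogs before settling the order. Crawling animals can show baseline occupancy even when most of their transits would fail under restraint, perhaps because movement helps expel embryos. The tally therefore supports tagging the hit but cannot show that it acts alone.

Hold live young adults on 5% agarose with 0.05 µm polystyrene beads, follow an early ovulation until exit or for 30 minutes, and compare failures with identically mounted controls. Evidence for such hidden defects is slim, but these movies check for them directly. Exclude only paralogs that look normal both ways.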